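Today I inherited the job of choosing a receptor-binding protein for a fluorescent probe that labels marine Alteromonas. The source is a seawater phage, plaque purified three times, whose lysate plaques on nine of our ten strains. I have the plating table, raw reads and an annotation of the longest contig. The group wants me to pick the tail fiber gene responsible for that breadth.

Before choosing a gene, I need to know that this genome accounts for all nine hosts. Despite the purification, the tube could hold two unrelated phages that divide those strains between them, and my probe might then miss several.

I will assemble all the reads de novo, inspect every well-covered contig and request electron micrographs to look for distinct particle types. Then I will run genome-specific PCR on plaques from each host, alongside uninfected lawn. Only hosts tied to this genome will guide my choice. For now, the breadth belongs to the lysate.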